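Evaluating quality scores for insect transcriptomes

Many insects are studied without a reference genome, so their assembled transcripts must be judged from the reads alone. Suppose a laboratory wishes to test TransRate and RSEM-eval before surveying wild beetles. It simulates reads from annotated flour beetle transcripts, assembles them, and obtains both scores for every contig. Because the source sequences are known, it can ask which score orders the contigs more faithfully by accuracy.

This question requires two comparisons. Read assignment can give all the reads of a contained contig to a longer one, leaving an accurate sequence with a bottom score. When such contigs are numerous, including or excluding them can reverse the ranking of the scorers.

Match sequences by reciprocal best alignment, counting unmatched contigs apart. Compute F = 2PR/(P + R), where P is the fraction of the contig that is correct and R is the fraction of the transcript correctly recovered. Inspect plots of score against F for a bottom band. Flag TransRate's minimum and, initially, RSEM-eval scores of zero or below. Use assigned reads and containment to check the cutoff and the cause, since misassemblies also score poorly.

Calculate Spearman correlations, averaging ties, on all matches and again without contigs flagged by either scorer. Report both analyses with their sizes, differences and paired bootstrap intervals, plus each scorer's flagging rule and total. The filtered analysis selects on the scores and cannot stand alone. Agreement supports a winner for this assembly, while disagreement means the ranking rests on bottom-scored contigs.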